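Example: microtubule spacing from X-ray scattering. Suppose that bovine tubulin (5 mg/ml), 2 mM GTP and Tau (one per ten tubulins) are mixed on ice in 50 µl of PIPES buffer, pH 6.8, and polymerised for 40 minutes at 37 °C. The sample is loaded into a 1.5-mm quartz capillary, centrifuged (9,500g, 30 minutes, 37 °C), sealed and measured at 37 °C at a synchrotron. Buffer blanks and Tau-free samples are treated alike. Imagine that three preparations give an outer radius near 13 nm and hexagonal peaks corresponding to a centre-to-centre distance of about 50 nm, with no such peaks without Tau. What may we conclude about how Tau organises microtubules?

Under these conditions, Tau organises microtubules into widely spaced, hexagonally ordered bundles. The 13 nm outer radius is that of a normal microtubule, so the gap between neighbouring walls is about 50 − 26 = 24 nm.

One might wonder whether the spin simply pushed the microtubules into this arrangement. Centrifugation does concentrate them, which strengthens the scattering, but the Tau-free samples experience the same force and give no hexagonal peaks. The load is also gone before measurement, leaving a hydrated pellet in which neighbours can readjust over nanometre distances quickly. The microtubules are far from touching, and three preparations settle at the same spacing. Temporary compression is therefore a poor explanation for the lattice.

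The peak positions give the spacing, and their dependence on Tau identifies what produces the order. A 24 nm gap is far beyond the roughly 1 nm range of screened electrostatic forces in such a buffer, and is consistent with Tau's flexible projecting regions acting between neighbours. Tau thus holds microtubules in register about one microtubule diameter apart.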